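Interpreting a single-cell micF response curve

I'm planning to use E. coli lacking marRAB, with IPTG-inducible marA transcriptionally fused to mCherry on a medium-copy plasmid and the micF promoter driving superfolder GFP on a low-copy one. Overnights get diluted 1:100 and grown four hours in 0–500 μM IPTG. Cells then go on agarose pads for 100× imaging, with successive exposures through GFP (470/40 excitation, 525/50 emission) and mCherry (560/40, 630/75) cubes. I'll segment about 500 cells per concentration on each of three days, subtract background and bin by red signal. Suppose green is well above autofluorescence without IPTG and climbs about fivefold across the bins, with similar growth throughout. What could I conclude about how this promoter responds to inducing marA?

Let's imagine the curve proved misleading and work backwards. Background subtraction wouldn't reveal mCherry leaking into the green channel, because that leak would grow with induction. But green already sits well above autofluorescence, so leakage would have to supply four times that substantial baseline. mCherry is weakly excited at 470 nm and emits almost nothing at 500–550 nm, and any green from immature chromophore should be faint beside sfGFP. With separate exposures, this is very unlikely to explain the rise. An induced mCherry-only strain would put a number on it.

We might also be sorting cells by their general capacity to make protein, which raises both colours together. Using mean pixel intensity removes most of the size effect, and similar growth argues against differences in dilution. The remaining variation could tilt the curve but is unlikely to produce a fivefold change. Plotting mean green against IPTG checks this with the same data.

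So we could conclude that inducing marA activates the micF promoter, raising reporter output about fivefold over this range, consistent with its known MarA binding site. The uninduced signal plausibly reflects Rob, basal transcription and leaky marA expression. Since mCherry is a stable proxy for marA expression, the curve describes accumulated response against relative induction, without giving absolute MarA concentrations or a binding constant.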